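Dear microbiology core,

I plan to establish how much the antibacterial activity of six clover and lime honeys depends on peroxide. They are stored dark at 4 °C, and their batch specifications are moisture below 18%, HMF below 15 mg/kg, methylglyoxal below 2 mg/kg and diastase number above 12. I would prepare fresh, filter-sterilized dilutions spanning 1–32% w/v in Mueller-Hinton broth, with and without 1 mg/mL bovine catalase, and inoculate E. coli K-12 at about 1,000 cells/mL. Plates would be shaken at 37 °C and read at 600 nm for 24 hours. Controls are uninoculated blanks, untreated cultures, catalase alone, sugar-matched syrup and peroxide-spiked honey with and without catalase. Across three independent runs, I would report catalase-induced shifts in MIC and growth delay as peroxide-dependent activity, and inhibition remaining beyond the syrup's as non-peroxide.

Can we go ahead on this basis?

My first question is whether these honeys can still generate peroxide, since their glucose oxidase is vulnerable to heat and light. Low HMF and preserved diastase argue against serious heat damage, and cold, dark storage is appropriate. Neither specification measures glucose oxidase directly, but a honey with little activity would be a legitimate result. Fresh dilution starts peroxide production, shaking supplies oxygen, and the soluble enzyme should pass through an ordinary low-binding sterilizing filter.

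Next I wonder whether catalase could fail in acidic honey, leaving peroxide to be misread as non-peroxide activity. The dose is generous, the broth moderates the acidity, and the spiked honey with and without catalase tests removal in the relevant mixture. Methylglyoxal could complicate matters by damaging proteins and inhibiting bacteria itself, but below 2 mg/kg, further diluted at least threefold, it is unlikely to do either appreciably. Catalase alone covers any direct effect on growth.

The inoculum is much smaller than in standard susceptibility testing, so the MICs will be specific to this assay. For your question I think that is reasonable, because a dense culture would destroy peroxide with its own enzymes and obscure the effect. Reaching visible turbidity from 1,000 cells/mL takes roughly sixteen doublings, which fits comfortably within 24 hours for untreated E. coli. A delay could reflect either initial killing or slower growth, but both count as antibacterial activity. Syrup accounts for osmotic inhibition, and blanks account for honey colour. Any remaining inhibition could involve acidity, phenolics or peptides, all of which fit your non-peroxide label without requiring you to identify them.

I am fairly confident that you can go ahead as planned. The main risks of misattributing inhibition are either small in these honeys or covered by your controls, and catalase-induced shifts in MIC and growth delay should give a sound measure of peroxide dependence for this strain under these conditions.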